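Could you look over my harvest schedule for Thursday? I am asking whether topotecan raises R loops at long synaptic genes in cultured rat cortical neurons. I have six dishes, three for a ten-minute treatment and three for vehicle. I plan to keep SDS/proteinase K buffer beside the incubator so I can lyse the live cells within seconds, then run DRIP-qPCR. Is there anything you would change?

I would delay the lysis. Topotecan stalls Top1 on cleaved DNA, and detergent destroys the enzyme before it can close the strand. Those nicks probably let hybrids unravel, mainly in your treated dishes, masking induction.

After the pulse, rinse all six dishes with PBS, add warm drug-free medium, and return them to 37°C for 15 minutes. Then aspirate and scrape into your buffer at room temperature.

That timing is borrowed from human cancer lines, so first try both harvests on spare neurons. Look for larger gains at highly expressed genes after the wait.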